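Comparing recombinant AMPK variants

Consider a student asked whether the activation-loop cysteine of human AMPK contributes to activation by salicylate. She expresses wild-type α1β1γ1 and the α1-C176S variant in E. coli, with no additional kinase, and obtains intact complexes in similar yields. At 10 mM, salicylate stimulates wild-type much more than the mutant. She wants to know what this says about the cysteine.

Bacterially expressed wild-type is roughly 60% autophosphorylated on β1-Ser108, whereas C176S lacks detectable phosphate there, even without phosphatase treatment. Because this phosphate stabilises the salicylate pocket, weak activation need not implicate the cysteine in binding. Evidence is limited, so verify the difference by blotting for pSer108 and total β1. Confirm mutant function with A-769662 plus AMP. Then dephosphorylate both proteins, or treat both with CaMKK2 and MgATP until Thr172 and Ser108 phosphorylation plateau. Compare salicylate responses only once occupancies match, ideally as measured by mass spectrometry.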